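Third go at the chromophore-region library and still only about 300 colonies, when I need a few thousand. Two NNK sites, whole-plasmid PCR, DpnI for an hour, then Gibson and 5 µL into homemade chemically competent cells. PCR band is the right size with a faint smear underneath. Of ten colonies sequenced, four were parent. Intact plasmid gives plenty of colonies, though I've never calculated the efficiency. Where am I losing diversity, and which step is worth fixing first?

My best bet is the competent cells, so fix transformation first. Intact plasmid gives plenty of colonies even with cells far too weak for a library. Parent carryover is a second loss: four in ten suggests only about 180 of your colonies are useful. Two NNK sites give 1,024 codon combinations, so you need about 3,000 non-parent colonies for 95% coverage.

Transform 100 pg of pUC19 and plate a tenth. Ten colonies means 10⁶ per µg, and 1,000 means 10⁸, which is about the minimum you want. If yours fall short, buy high-efficiency cells, or column-clean the assembly, elute in water and electroporate. Either can give ten to a hundred times more colonies. Recover for an hour in SOC, plate a small dilution for counting, and spread the rest on large plates.

For the parent, drop the template to about 1 ng per 50 µL PCR and extend DpnI to two or three hours. Gel-purify the band, which also removes the smear of short products that can compete in assembly. Alongside the library, transform the same amount of digested product without Gibson mix. Many colonies there point to surviving template, although some can arise by recombination in the cells. If that plate is nearly empty but parent persists, check whether a primer carries the original codons across your NNK sites.

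If the cells test well, look at the assembly. Use 50 to 100 ng of clean product with 20 to 30 bp overlaps, and keep the NNK positions outside the overlap, where they can't cause mismatches. Keep unpurified Gibson mix to about 2 µL per 50 µL of cells, since more can inhibit transformation. If yields stay low, use back-to-back primers with phosphorylation and blunt ligation, or pool several transformations.

Before screening, Sanger sequence a miniprep of the pooled colonies and look for mixed peaks at both codons. Expect many dark colonies, because most changes near the chromophore kill fluorescence.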